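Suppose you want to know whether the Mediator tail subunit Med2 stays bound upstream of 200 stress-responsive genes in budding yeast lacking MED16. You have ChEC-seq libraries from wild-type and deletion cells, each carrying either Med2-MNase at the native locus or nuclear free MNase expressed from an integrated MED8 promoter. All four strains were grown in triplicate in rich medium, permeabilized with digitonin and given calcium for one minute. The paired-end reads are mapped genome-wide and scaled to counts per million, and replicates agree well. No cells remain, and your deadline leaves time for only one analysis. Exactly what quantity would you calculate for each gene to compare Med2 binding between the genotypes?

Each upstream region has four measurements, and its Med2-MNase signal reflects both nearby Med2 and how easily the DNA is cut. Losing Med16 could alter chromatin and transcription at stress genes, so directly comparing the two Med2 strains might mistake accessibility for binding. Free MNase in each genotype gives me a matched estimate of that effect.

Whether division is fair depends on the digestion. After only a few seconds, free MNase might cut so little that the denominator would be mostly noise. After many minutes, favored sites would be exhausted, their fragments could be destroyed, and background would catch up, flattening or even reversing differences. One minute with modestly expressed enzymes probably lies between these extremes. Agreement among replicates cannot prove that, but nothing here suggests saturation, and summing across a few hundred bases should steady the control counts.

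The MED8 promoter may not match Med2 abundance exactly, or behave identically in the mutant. That second possibility matters, because changing the amount of enzyme is much like changing the digestion time. The two controls could sit at different stages of digestion despite sharing one minute of calcium. Their profiles would then differ in shape, which scaling cannot undo, and replicates would still agree. A stronger promoter signal in the mutant control would create an apparent loss of Med2. The design alone does not tell me whether that happens or by how much, but I would not rest my only analysis on its absence.

Two windows from one library necessarily share enzyme dose and timing. I therefore want an accessible window without Mediator to set against each promoter, and the nucleosome-depleted transcription end site is a reasonable choice.

For each gene I would calculate log2(U/T) in the deletion minus log2(U/T) in wild type. U is mean Med2-MNase signal in the 500 bases upstream of the start site, and T is that in 500 bases centered on the end site. I would omit genes with very few end-site reads, and plot the free MNase ratios alongside to check that they remain low and similar. I trust this reasonably well for the group, though small changes at individual genes will remain uncertain.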